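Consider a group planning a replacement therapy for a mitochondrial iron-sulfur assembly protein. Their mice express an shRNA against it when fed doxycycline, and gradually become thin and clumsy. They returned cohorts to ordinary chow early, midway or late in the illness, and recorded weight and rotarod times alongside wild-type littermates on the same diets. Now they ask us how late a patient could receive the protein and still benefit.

Notice that the inducer and the missing protein act on the same organelle. Doxycycline inhibits mitochondrial translation, and deficient mice may suffer at a dose their littermates shrug off. So your treatment window could really be the window for recovering from an antibiotic. Those littermates can't tell you, because both explanations predict a genotype × withdrawal interaction.

How do we get the window we want? Leave the doxycycline alone and put the protein back. Recode the cDNA to escape the shRNA, package it in an AAV that reaches the affected cells, and pilot a dose giving nearly normal expression. Watch the heart, where excess can kill. At each disease stage, randomize mice, balanced for performance, to that vector or an empty one, with a withdrawal group alongside. Follow them for about twelve weeks, measuring tissue protein too.

Your window is where the restoring vector beats the empty one. Before declaring it closed, check delivery, toxicity and neuron loss.

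Evidence for this drug sensitivity is thin, and labs disagree, so test doxycycline in mice made deficient another way.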